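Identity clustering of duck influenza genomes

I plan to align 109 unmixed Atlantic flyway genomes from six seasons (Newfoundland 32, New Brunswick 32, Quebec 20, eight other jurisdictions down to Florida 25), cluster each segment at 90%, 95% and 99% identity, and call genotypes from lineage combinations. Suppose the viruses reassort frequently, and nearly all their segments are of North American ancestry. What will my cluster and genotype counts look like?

Shared North American ancestry means that most internal segments will collapse into a few groups at 90% identity, with deep splits such as NS alleles A and B remaining. HA and NA will separate at least by subtype. At 99%, a few years of divergence can split lineages, and reassortment shuffles these into many combinations.

Could pooling such a large area create that diversity from locally uniform populations? That would require sites to stay isolated, but ducks mix along the flyway every year, and 84 of your 109 genomes come from three eastern Canadian provinces anyway. Frequent reassortment itself requires different lineages to meet in the same birds. Pooling will add some genotypes, but the diversity should also be present within well-sampled provinces.

As rough estimates, expect one to four clusters per internal segment at 90%, several to a dozen at 95%, and a few tens at 99%. HA and NA should start higher, at around ten each. Genotypes defined at 99% should number many dozens, mostly seen once or twice, with repeats concentrated in the same place and season.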